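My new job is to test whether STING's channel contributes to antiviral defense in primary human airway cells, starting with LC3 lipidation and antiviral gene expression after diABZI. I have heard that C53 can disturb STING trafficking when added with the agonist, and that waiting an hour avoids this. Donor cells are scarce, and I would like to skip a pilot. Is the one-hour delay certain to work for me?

No, that hour applies to U2OS cells with introduced human STING given 1 µM diABZI. My cells rely on their own STING, which may move at another pace. Waiting is an inexpensive safeguard, but I have to find the right interval.

The underlying problem is clear enough. In fibroblasts and U2OS cells, simultaneous dosing keeps STING from the Golgi, and phospho-TBK1 can look fine all the same. Losing lipidation that way would not pin anything on the channel. I should be prepared for this in airway cells, bearing in mind that some labs get a different answer.

Small imaging wells will save material. I will stain STING and GM130 across two hours of diABZI, then aim C53 at Golgi arrival, before lipidation builds. At my working dose, I will compare that schedule with co-addition and each compound alone, adding LC3 and phospho-TBK1 blots at two hours.

I will spend one vial on this pilot and commit the rest once I see STING reach and clear the Golgi on the chosen schedule.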